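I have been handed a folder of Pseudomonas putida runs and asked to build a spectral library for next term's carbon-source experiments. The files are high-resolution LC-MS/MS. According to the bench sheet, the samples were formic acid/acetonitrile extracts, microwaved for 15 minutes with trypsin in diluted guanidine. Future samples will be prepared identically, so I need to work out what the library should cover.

Digests this hurried can be dominated by long, incompletely cut peptides. If I accept two missed cleavages, my library could silently lack over half the identifiable peptides, and every later experiment would inherit the gap.

I'll plot M = z × (m/z − 1.0073) for every fragmented ion, identified or not, to see how much exceeds 3,000 Da. Then I'll allow five missed cleavages and about 6,000 Da, widening length and charge too. Since the gain isn't widely established, I'll sweep upward from two at 1% FDR and build the library where counts flatten.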